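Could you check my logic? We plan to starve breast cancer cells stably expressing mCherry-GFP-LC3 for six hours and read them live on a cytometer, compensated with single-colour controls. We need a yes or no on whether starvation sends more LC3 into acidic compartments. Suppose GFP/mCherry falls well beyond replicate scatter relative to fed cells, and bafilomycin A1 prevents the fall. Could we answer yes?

You are compensating, so the familiar worry about green spilling into the red detector is covered. The subtler issue is that you divide by something the treatment may also lower, and a change common to both halves of a fraction drops out. Lysosomes quench GFP and go on to digest mCherry, sometimes fast enough to leave the ratio nearly flat despite real flux. Reports of this are mixed, so it needs checking whenever you interpret a flat ratio or quote an effect's size.

You would be doing neither, and the direction of the error is on your side. Losing mCherry pushes GFP/mCherry upward. It can shrink a fall, but cannot manufacture one. If the ratio drops clearly anyway, green has been lost faster than red, and prevention by bafilomycin ties that loss to acidification.

So yes, that outcome would support increased delivery of LC3 to acidic compartments. Use the ratio as planned, and state the conclusion in those qualitative terms.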